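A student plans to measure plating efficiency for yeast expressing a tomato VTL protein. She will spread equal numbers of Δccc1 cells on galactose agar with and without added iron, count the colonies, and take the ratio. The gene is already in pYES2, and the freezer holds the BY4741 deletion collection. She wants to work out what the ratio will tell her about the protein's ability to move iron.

Begin with what produces a colony. Without Ccc1, a cell stores iron poorly in its vacuole. On high iron, it forms a colony only if the introduced protein brings cytosolic iron down to a level that the host tolerates.

The ratio therefore depends on both protein and host. A working transporter may give enough relief in one strain and too little in another. Counting more plates sharpens the estimate for that host but cannot uncover activity that it hides.

It follows that the host must be chosen first. Plant VTLs can rescue in the W303 derivative DY150 while appearing inactive in BY4741. This rests on sparse evidence and has no known mechanism, although she can check it by plating both.

She should request DY150 Δccc1 and its parent, then plate on uracil-free galactose agar with and without 5 mM FeSO4. For each strain, she calculates:

Efficiency = colonies with added iron ÷ colonies without added iron.

Wild type and the VIT1-expressing mutant should score well above the empty-vector mutant. A candidate reproducibly above that baseline supports iron removal from the cytosol. Any baseline score obtained in BY4741 needs repeating in DY150 before interpretation.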